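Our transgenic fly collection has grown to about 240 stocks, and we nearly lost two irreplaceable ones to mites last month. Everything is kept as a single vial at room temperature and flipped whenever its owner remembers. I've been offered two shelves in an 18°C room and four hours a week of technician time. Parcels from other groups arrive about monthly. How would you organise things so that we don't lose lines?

I'd keep two copies of every stock at 18°C, make the technician responsible for flipping them, and quarantine everything that arrives.

1. Clear the mites first. Inspect every stock under the microscope and isolate infested ones. Transfer their adults to fresh food every two or three days for several rounds, freezing the discarded vials.
2. List each stock's genotype, owner and replaceability, and drop unused lines you can reorder.
3. Flip each copy every four weeks, with the two sets staggered by a fortnight on separate shelves. That is about 120 vials a week, which should fit four hours including checks and records.
4. Keep each old vial until the new one has larvae, then freeze it, because old cultures breed mites. Use tight, dense plugs and wash trays every round.
5. Hold incoming flies in another room for two generations, inspect them before admission, and handle them last with separate tools.
6. Keep a third copy of irreplaceable lines in another room or a friendly lab, since both shelves share one cooling system. Ask for a temperature alarm too.

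Move stocks in batches, keeping the room-temperature vial until the cold copy has bred. Weak stocks that struggle at 18°C are better left at room temperature on a scheduled flip every two to three weeks.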